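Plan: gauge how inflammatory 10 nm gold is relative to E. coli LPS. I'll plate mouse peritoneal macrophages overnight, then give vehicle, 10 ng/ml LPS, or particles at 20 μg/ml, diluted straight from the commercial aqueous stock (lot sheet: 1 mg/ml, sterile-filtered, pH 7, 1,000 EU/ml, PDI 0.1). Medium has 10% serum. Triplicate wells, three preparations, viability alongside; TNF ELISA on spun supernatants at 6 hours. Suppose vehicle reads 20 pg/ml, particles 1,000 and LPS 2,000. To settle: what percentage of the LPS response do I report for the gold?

Let's first follow everything that goes into the particle wells. Taking 1 mg/ml down to 20 μg/ml is a 50-fold dilution, so the stock's 1,000 EU/ml becomes 20 EU/ml. At roughly 10 EU per nanogram, we are adding about 2 ng/ml of LPS equivalent with the gold. Sterile filtration removes bacteria but lets endotoxin through.

Now we set that beside our 10 ng/ml reference. Could a fifth of the dose give half the response? It easily could. Serum supplies LPS-binding protein, and these macrophages typically start making TNF at roughly 0.01 to 0.1 ng/ml, with the curve flattening around 1 to 10 ng/ml. To be negligible, the contamination would need to be about a hundred times lower. Adsorption to gold or a less potent endotoxin might reduce its activity, but we can't count on a reduction that large.

The arithmetic gives (1,000 − 20)/(2,000 − 20), or about 49%, but that describes gold plus endotoxin. We also can't subtract a fifth of the LPS signal, because the response saturates.

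So we should report no percentage for the gold itself. The likeliest reading is that endotoxin caused most or all of that TNF. We need a lot that contributes below roughly 0.1 EU/ml in the well, meaning under 5 EU/ml in the stock, checked with spike recovery because gold can disturb endotoxin assays. We then repeat alongside an LPS dose curve. Testing the present lot with TLR4 blockade or TLR4-deficient cells should confirm the explanation by bringing TNF down toward vehicle.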